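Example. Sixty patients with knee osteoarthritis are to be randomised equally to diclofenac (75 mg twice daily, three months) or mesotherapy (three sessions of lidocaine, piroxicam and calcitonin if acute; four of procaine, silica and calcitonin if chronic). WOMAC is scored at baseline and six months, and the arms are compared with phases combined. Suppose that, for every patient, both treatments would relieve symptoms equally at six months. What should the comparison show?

The mesotherapy arm contains two regimens, so pooling acute and chronic patients could hide an advantage in one phase behind a disadvantage in the other. That would require the treatments to differ for some patients, and here they work equally for everyone. The same assumption already accounts for diclofenac stopping three months before assessment. Randomisation balances phase and baseline severity on average, and adjusting for baseline WOMAC improves precision. With 30 patients per arm, the 95% confidence interval will extend roughly half a standard deviation either way, so it may be too wide to establish equivalence. The comparison should show similar six-month WOMAC improvement in both arms, with any difference due to chance.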